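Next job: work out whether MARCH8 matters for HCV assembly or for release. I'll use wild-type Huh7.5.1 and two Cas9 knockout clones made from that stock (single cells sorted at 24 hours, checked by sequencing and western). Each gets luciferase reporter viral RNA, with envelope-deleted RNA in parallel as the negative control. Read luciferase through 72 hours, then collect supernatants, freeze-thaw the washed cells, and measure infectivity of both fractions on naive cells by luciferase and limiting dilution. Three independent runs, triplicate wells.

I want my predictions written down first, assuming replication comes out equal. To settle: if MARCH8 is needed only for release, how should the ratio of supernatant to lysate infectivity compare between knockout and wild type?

Your lysate measures particles that have become infectious but are still cell-associated, while the supernatant measures those that have left. With equal replication and intact assembly, a release block would drain the first pool into the second more slowly. An assembly block would reduce the supply to both.

One concern is that retained particles may be degraded, so the lysate might not show the build-up you would expect. That is plausible for HCV, but it has little effect on the direction of the ratio. If each intracellular particle has less chance of leaving per hour, there is still less supernatant virus per unit of lysate virus.

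Another is that Huh7-derived clones vary in their support of HCV regardless of editing. Equal replication removes much of that concern, and the ratio largely cancels differences in overall output. Both clones would need an unrelated secretion defect to mislead you, which is unlikely, and restoring MARCH8 would confirm a positive result.

Finally, reporter viruses can give low intracellular titres. This only undermines the ratio if a fraction approaches background, which your envelope-deleted control and limiting dilutions will reveal.

I would write down that a release-only requirement gives a lower supernatant-to-lysate infectivity ratio in both knockouts than in wild type, with supernatant infectivity reduced and lysate infectivity preserved or raised. For illustration, a fivefold fall outside with no change inside gives one fifth of the wild-type ratio. An assembly-only requirement should lower both fractions together and leave the ratio about the same. Calculate it from total infectious units per fraction, allowing for their volumes, and report both totals beside it.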